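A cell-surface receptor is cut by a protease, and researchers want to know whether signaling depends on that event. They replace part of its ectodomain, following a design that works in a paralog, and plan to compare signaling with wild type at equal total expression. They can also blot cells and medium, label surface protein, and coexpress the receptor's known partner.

As a simple model, write signaling as S = T × r × a(c). Here T is total receptor, r is its surface share, and a is activity per surface receptor, which may depend on the cleaved fraction c.

At equal T, the mutant-to-wild-type signal ratio is (r′/r) × (a′/a). Weak signaling therefore implicates shedding only if c falls while surface regulation and ligand binding survive.

A paralog's design guarantees none of this. Robo1's Frazzled swap, applied to Robo3 in culture, leaves cleavage unchanged and prevents RPTP69d from raising r. How widely this applies is unknown, so each condition needs testing.

To lower c, map the receptor's own cut using tags at both ends and deglycosylated fragments sized against truncations, then mutate narrowly there. Using the cytoplasmic tag, verify that c = fragment / (fragment + full length) falls, along with released ectodomain.

To exclude the other explanations, confirm ligand and partner co-immunoprecipitation, and require the partner to raise r = surface / total normally. Only a candidate meeting every condition lets S report on shedding.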